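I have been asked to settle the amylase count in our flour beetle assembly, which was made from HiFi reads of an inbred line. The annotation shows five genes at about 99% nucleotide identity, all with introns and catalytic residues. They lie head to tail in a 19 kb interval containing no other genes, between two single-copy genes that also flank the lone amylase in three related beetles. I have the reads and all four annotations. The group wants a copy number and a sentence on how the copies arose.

With copies this similar, I want to know what was repeated. A count can be inflated when a large DNA virus carrying a host-like gene has integrated many times, and introns or catalytic residues would not exclude that. In that case, each gene would sit inside a much longer shared element, potentially hundreds of kilobases, along with the same viral neighbors.

Here all five fit into 19 kb with no other genes, at the position where the relatives keep their own amylase. The repeated unit is therefore about 4 kb of ordinary host sequence. There is no larger element to reconstruct, and I can treat this as a tandem array.

First I will check the assembly, because similar repeats can be collapsed or added. I will map the reads back, inspect every junction between units and look for reads anchored in both unique flanks. As a second estimate, I will multiply five by the ratio of mean array depth to single-copy depth, counting each read once. Those checks should also reveal whether the line still carries arrays of different lengths.

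Then I will inspect each model for splits, fusions, frameshifts and premature stops, so that intact genes and pseudogenes are counted separately. I will search the rest of the assembly with the protein in case the annotation missed a copy, and do the same for the relatives.

Next I will align the coding sequences, build a gene tree and reconcile it with the species tree. If our five group together and the relatives each have one, the simplest reading is a net gain of four in our lineage. I will not date that gain from identity alone, because gene conversion can keep older tandem copies alike.

Provided the reads support the array, I will report five host amylase genes produced by tandem duplication.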